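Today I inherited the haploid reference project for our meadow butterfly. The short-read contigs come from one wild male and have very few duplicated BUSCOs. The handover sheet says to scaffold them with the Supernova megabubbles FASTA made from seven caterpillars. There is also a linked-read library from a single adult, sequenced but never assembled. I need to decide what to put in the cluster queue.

My clean contigs will not protect me here. That guide holds both alleles of phased regions, and scaffolding could leave many or most complete BUSCOs falsely doubled. I will queue the single adult instead, export it as pseudohap2, and choose one pseudo-haplotype for the guide.

Allelic leftovers can survive even there. Before trusting it, I will count duplicated BUSCOs, scan for half-depth regions, and see whether its length overshoots that adult's k-mer estimate. If the signs point to haplotigs, I will run Purge Haplotigs and repeat all three checks, then scaffold.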